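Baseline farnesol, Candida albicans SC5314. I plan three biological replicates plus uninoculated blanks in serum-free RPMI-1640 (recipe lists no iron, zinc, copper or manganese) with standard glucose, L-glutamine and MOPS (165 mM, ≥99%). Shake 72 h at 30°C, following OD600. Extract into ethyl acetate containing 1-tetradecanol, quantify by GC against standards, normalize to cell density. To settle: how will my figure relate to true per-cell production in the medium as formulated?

Let's start with what the cells need. Candida requires iron, zinc, copper and manganese, and our recipe supplies none. Whatever grows over 72 hours must get them from the inoculum, water, vessels or reagent impurities.

Now we put the largest ingredient on the board. MOPS at 165 mM is about 35 g/L, and 99% purity leaves room for 350 mg/L of other material. Just one part per million of manganese, iron or zinc in that powder gives roughly 0.5 to 0.6 µM in the medium. That is a nutritionally useful amount, and even a tenth of it could matter for manganese. So the buffer can easily be our main metal source, varying by supplier and lot.

Does normalizing rescue us? Only if metals change cell number alone. But metal limitation also alters respiration, sterol synthesis and when growth stops, and farnesol branches from the sterol pathway. If contamination permits twice the growth with the same total farnesol, our per-cell figure already halves. Our replicates will share the same MOPS and agree nicely, while the blanks will simply show no farnesol.

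We should also consider measurement losses. Tetradecanol corrects for extraction and injection, but not for farnesol evaporated or degraded during shaking, so we are measuring net accumulation. Filaments can distort OD too, although 30°C limits this and microscopy or dry weight will check it.

Our figure will therefore describe RPMI plus the metals in that particular MOPS lot, and could plausibly differ severalfold from production in the medium as written. If contaminants relieve growth limitation, the likelier result is more cells and less farnesol per cell, though the direction and size need testing. We should compare two or three MOPS lots, measure the finished media by ICP-MS, and establish the baseline with defined metal additions, reporting both total and per-cell farnesol.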